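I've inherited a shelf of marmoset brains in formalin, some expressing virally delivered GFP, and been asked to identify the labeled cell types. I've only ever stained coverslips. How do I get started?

Use free-floating immunofluorescence for GFP plus cell type markers, piloting on one brain. It's much like staining coverslips, with longer incubations. First find the injection sites, viral promoter and time in formalin, since long fixation dims GFP and masks epitopes.

In a fume hood, cut a block around the injection. Wash in PBS, sink in 30% sucrose over several days, and cut frozen 40 µm sections, storing spares in cryoprotectant at −20°C. A vibratome also works and avoids freezing.

Retrieve antigens in 10 mM citrate, pH 6, at 80°C for 30 minutes, comparing Tris-EDTA, pH 9, or 0.1 M Tris, pH 8.0, with 50 mM glycine (80°C, 15 minutes). Block for an hour in 5% donkey serum with 0.3% Triton. Rock for 48 hours at 4°C in chicken anti-GFP (1:1,000) plus NeuN for neurons, SOX9 or GFAP for astrocytes, Olig2 for oligodendrocyte lineage cells, or Iba1 for microglia. Wash, apply secondaries (1:500) with DAPI for two hours, wash again and mount.

Fixation may hide GFP in astrocytes even when neurons stain brightly, so compare adjacent heated and unheated sections at identical settings before calling a cell type negative.

Primate lipofuscin can mimic labeling, so quench with TrueBlack or Sudan Black and include identically treated no-primary and uninjected controls. If GFP remains faint, use tyramide amplification, or DAB for mapping alone. Score overlap in confocal stacks, and practice cutting on spare tissue first.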